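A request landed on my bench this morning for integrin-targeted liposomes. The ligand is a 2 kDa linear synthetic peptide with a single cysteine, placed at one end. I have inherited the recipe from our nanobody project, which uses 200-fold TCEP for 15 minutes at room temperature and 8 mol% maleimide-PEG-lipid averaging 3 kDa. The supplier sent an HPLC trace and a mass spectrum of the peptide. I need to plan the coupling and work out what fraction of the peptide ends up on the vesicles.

The recipe's origin makes me pause, because these conditions can put several lipids on a nanobody. That happens when TCEP opens the internal disulfide and the two extra thiols meet a dense maleimide surface. An internal disulfide takes two cysteines, however, and my peptide has one. TCEP can only split any dimer formed in storage. Each peptide will offer one thiol, so I can keep both the reduction time and the lipid composition.

My plan is the usual one.

1. I dissolve the peptide, set aside some for HPLC standards, and give the rest its 15 minutes with 200-fold TCEP.
2. I remove the TCEP by a cleanup suited to small peptides, such as a C18 cartridge, since our protein spin columns would retain a 2 kDa ligand. I remove the solvent, redissolve in buffer and measure what I recovered.
3. I add it promptly to the 8 mol% liposomes at pH 7.4, with maleimide in excess. The mixture gets 2 hours on the bench and stays at 4 °C until morning.
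4. I cap the remaining maleimide with 100-fold cysteine.
5. Before purification, I separate free peptide from an aliquot by ultrafiltration and measure it by HPLC, reducing the filtrate so that any dimer is counted. A control with maleimide-free liposomes tells me how much is lost by sticking.
6. I dialyze the batch and compare binding on cells with and without the integrin, using free peptide as a competitor.

The coupled fraction is 1 − (free peptide / peptide added), with the free amount corrected for recovery in the control. The expected product averages about 5 kDa. With one thiol available, I can read that fraction as the yield of singly anchored peptide, and I have no reason to screen milder reductions.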